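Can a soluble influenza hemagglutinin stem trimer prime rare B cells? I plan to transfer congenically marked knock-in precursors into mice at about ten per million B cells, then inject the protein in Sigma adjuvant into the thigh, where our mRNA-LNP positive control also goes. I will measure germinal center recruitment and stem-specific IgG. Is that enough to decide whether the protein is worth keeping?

**Best answer:** Add intraperitoneal groups before you let this experiment eliminate the protein. Giving everything in the thigh looks fair, but it can hide a working immunogen.

The known case is the HIV Env trimer ApexGT5 in Sigma adjuvant, in mice with about ten PCT64 precursors per million B cells. It barely primes from muscle, although mRNA-LNP encoding membrane-bound trimer works well there. The same protein dose given intraperitoneally produces lasting splenic germinal centers and specific IgG. Those protein results do not come from a side-by-side comparison, and your stem trimer may behave differently, so test it both ways.

1. Prepare all recipients at your intended precursor frequency. Assign a protein group and an adjuvant-only group to each route, and keep your mRNA control.
2. For each intraperitoneal dose, start from the Env recipe. Dilute 10 μg of trimer in 100 μL of PBS, mix 1:1 with Sigma adjuvant for at least 25 minutes, and inject all 200 μL.
3. Give the intramuscular group the same batch and dose, in a volume approved for mouse muscle.
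4. Around day 13, count transferred germinal center cells in the spleen and draining nodes, and measure stem-specific serum IgG.
5. Compare each protein group with its own adjuvant control.

If muscle delivery primes well, keep your matched design. If neither route works, you have no verdict yet, because scarce precursors or modest affinity can hide activity. Check the protein and the transfer, then repeat at about 100 precursors per million.

If only the intraperitoneal group responds, you have shown that route matters, without learning why. In that case, keep the protein, report its poor intramuscular performance, and do your priming work intraperitoneally with a splenic readout.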